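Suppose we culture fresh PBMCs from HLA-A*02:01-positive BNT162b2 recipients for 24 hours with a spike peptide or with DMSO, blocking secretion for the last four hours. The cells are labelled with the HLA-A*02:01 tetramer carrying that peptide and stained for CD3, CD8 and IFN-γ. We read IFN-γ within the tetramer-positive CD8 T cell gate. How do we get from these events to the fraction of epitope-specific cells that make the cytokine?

In any gate, IFN-γ+ events have three sources: specific responders (S), background (B) and indirectly activated bystanders (A). As fractions of that gate, the peptide well gives S + B + A and the DMSO well gives B. Subtraction therefore leaves S + A.

Across whole vaccinee PBMCs after 24 hours with spike peptides, A dominates, with MAIT, γδ T and NK cells contributing. Here, however, the tetramer independently identifies the gated cells as epitope-specific, so A drops out. Use the ordinary calculation:

Responding fraction = (IFN-γ+ tetramer+ events / all tetramer+ events) with peptide − the same ratio with DMSO.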